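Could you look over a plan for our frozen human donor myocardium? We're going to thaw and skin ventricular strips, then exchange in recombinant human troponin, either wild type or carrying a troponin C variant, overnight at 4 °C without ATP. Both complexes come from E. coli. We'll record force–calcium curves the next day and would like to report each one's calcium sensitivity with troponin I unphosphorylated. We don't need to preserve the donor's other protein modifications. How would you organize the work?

A pCa50 reported straight after exchange could be labeled "unphosphorylated" while describing partly phosphorylated muscle. In freshly skinned rat tissue exchanged with ATP, about half the troponin I phosphate remains. Whether it stays high in frozen human strips without ATP is an open question, so let a blot decide your protocol.

1. For each complex, collect recombinant protein and strips before exchange, immediately afterward and after a mock experiment with your real timings and temperatures.
2. Run a Phos-tag Western for cardiac troponin I. From the bands carrying zero, one and two phosphates, calculate mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P).
3. If phosphorylation is low after exchange and still low after the mock run, follow your original plan. If phosphate remains, or you can't blot, try the following treatment first, on both groups, after exchange and just before recording.
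4. Mount the strip and wash it three times in rigor buffer containing 25 mM imidazole, 152.6 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT.
5. Wash three times in that buffer with 1 mM MnCl₂ in place of EGTA. The enzyme needs manganese, which EGTA would bind.
6. Incubate for one hour at room temperature in the manganese buffer with 3,000 units/mL lambda phosphatase.
7. Give three ten-minute washes in relaxing solution, set sarcomere length to about 2.1 μm and record the curve.
8. Blot the measured strips to confirm that troponin I phosphorylation ended up low.

The enzyme also strips phosphate from myosin-binding protein C and can act on troponin T and the regulatory light chain, which your aims allow. Treatment can itself shift calcium sensitivity, so handle wild type and variant identically, and report each pCa50 alongside its measured phosphorylation.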